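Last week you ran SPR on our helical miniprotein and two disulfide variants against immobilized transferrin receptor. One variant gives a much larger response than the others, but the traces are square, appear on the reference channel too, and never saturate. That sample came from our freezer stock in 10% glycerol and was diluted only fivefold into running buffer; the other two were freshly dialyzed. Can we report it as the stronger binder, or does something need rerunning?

No, don't report it as stronger. That sample needs rerunning, because the large response is almost certainly a bulk refractive index shift. A fivefold dilution leaves 2% glycerol, enough to give roughly 2,000 RU or more, which swamps a miniprotein's signal. It also explains the square shape, the reference response and the lack of saturation. Reference subtraction won't reliably rescue a mismatch that large.

Dialyze or desalt the variant into the exact batch of running buffer, using a cutoff well below its mass and no reducing agent. Spin it and remeasure the concentration. Then run all three proteins on the same surface, in a threefold series spanning about 0.1 to 10 times the expected KD, with buffer blanks for double referencing. Include one injection of protein-free storage buffer diluted fivefold, which should reproduce the square trace.

If reference binding persists after exchange, suspect stickiness or aggregation from freezing. Isolate monomer by SEC, include 0.05% Tween 20, and try 300 mM salt for all three. Real binding that is weak and fast can also look square, but it survives subtraction and saturates, so use a steady-state fit in that case.

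Rank them by KD rather than response height, and check plateaus against the theoretical Rmax. For now, report this variant's affinity as not determined. The two dialyzed samples are unaffected by this problem.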